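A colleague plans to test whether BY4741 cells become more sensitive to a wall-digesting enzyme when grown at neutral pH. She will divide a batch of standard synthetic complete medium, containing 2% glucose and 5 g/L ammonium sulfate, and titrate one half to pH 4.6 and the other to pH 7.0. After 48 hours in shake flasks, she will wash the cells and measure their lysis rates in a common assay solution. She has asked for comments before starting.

The lysis assay is reasonable, but the cultures will not stay where she sets them. Yeast acidifies this medium to about pH 3.5 within two days, so similar lysis rates could simply mean that both groups ended up in acid.

Adding plenty of buffer would create a different problem. At pH 7, as little as about 35 mM citrate-phosphate causes a long lag, leaving the groups with different growth histories. Switching to unbuffered urea alone also delays and slows growth.

She should start from nitrogen base without ammonium sulfate and add 2.5 g/L ammonium sulfate and 2.5 g/L urea. The acidic medium then needs 9.4 mM Na₂HPO₄ with 5.3 mM citric acid, and the neutral medium needs 16.5 mM with 1.8 mM. Both should be adjusted with the buffer stocks and filtered, since autoclaving breaks down urea.

Growth will be normal, with the acidic flasks losing a tenth or two and the neutral flasks up to half a unit. I recommend proceeding with these media and reporting harvest pH beside each lysis rate.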